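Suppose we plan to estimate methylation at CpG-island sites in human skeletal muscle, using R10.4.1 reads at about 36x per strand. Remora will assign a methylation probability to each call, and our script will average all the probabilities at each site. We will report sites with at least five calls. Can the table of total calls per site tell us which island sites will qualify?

Use total calls per site as your usable depth. The reason follows from how the counts arise.

Let a site receive n calls, each with a probability. If a pipeline discards a fraction d of that site's calls, the usable number is u = n × (1 − d). The site is lost to filtering when n is at least five but u is below five.

Where the least-confident tenth of calls is discarded genome-wide, d is not 0.1 everywhere. It tends to be higher in CpG islands, so predictions from mean coverage understate their dropout. Such a pipeline requires comparing n with u in each genomic context.

Your script, though, averages all the probabilities. An uncertain call enters the average just as a confident one does. Thus d = 0 and u = n at every site, and no site can meet the condition for being lost to filtering. Any site with too few calls is already visible in your table.

Go ahead and report the island sites whose total is five or more.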